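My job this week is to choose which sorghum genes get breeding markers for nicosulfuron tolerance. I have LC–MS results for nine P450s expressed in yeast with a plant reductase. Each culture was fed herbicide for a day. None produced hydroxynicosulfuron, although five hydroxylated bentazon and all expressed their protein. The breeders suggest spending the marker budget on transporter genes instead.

Dropping these genes means trusting those blanks, and I can't yet. Intact yeast can hide nicosulfuron activity, probably through poor uptake, regardless of expression or bentazon turnover. I'll assay microsomes with 200 µM nicosulfuron and 1 mM NADPH, alongside maize CYP81A9 on nicosulfuron, empty vector, and reactions lacking NADPH. Provided CYP81A9 works, I'll prioritize genes giving NADPH-dependent product above background. If we later add pinoxaden or clodinafop, the risk reverses, so unvalidated microsomal negatives will need 24-hour culture feeding against empty vector.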